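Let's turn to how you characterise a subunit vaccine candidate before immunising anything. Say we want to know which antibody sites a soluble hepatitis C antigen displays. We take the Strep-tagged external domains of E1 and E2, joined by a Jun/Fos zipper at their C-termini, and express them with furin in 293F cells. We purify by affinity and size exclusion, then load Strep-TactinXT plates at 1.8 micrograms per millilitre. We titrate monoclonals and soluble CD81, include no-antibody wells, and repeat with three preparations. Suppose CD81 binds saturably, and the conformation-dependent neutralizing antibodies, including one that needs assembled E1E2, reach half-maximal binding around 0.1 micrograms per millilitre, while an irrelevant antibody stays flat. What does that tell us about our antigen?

We have replaced the membrane anchors that normally help pair E1 and E2 with an artificial zipper, so we might ask whether it distorts the subunits or covers their binding sites. Either effect would weaken or abolish binding, however, and we see strong binding. The zipper sits at the C-termini, where the anchors would be, and merely tethering two misfolded proteins would not create the surfaces that CD81 and several conformation-dependent antibodies recognise. If it helps the subunits assemble, it is doing its job. Another partner might give somewhat different numbers, but this construct is the one we intend to immunise with.

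Half-maximal binding at 0.1 micrograms per millilitre corresponds to roughly 0.7 nanomolar IgG, a high apparent affinity. The flat irrelevant antibody supports specificity, and three preparations establish reproducibility. We conclude that our antigen displays the CD81-binding site and the neutralizing epitopes tested, including one requiring assembled E1E2. It is native-like at those sites and a sound candidate to take into immunisation.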